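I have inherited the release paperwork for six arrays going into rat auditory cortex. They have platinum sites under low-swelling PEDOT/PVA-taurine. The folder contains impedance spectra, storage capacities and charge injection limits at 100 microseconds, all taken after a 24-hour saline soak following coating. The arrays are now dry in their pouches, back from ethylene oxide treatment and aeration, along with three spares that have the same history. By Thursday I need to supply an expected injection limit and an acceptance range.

These limits come from driving a wet coating with short pulses until it reaches a polarisation threshold, so they describe its condition on the day of testing. Mine have been dried and gassed since then. I should expect less injectable charge now, even though the dopant is covalently bound. Copying the folder would overstate safe charge and could make us blame surgery for a loss that came earlier.

Could I get away with a quick voltammogram? No, because storage capacity can appear intact when pulse performance has already fallen.

I will rehydrate the spares thoroughly in buffered saline and reproduce the original charge-balanced biphasic test. At each site I will turn up the current until the end-of-cathodic-phase voltage, less the access voltage, is −0.6 V versus Ag/AgCl. Current times 100 microseconds over geometric area gives the limit. The array averages will supply my expected value and a provisional range.

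I have no trustworthy correction factor, and the evidence for a drop is slim, so I will also divide each new average by its old one. Once the others are implanted, polarisation needs another look.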